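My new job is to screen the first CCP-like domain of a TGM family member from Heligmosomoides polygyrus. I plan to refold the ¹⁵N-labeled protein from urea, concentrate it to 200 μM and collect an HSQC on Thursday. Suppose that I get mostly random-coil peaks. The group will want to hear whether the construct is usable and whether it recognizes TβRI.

I couldn't condemn it on that spectrum. Its relative TGM-D1 looks just as bad, then shows many dispersed peaks at 20 μM in 10 mM CHAPS. Mine may not follow suit, but I'll start by diluting tenfold, stepping CHAPS up to 10 mM and looking again. I need both changes, since their individual roles are unsettled.

For binding, a blank in detergent wouldn't convince me. I'll give ¹⁵N-TβRI 1.2 equivalents of unlabeled domain without CHAPS and watch for fading or moving peaks, with TGM-D3 as my negative control. Any redesign waits for the dilute spectrum.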